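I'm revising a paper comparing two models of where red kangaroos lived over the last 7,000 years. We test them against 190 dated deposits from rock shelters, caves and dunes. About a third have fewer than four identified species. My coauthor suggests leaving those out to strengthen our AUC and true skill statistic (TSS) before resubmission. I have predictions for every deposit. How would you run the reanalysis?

Warn your coauthor that both scores may drop. If richer deposits, with or without kangaroos, concentrate in predicted-suitable areas, you will lose easy true negatives along with missed presences. Sensitivity and precision can then climb as specificity, TSS and AUC decline. The useful question is whether your preferred model stays ahead.

Keep thresholds fixed from modern records, and match deposits to every time slice their dates overlap. Because this pattern rests on slim evidence, compare the proportions of rich and poor deposits predicted suitable. An excess at rich absences means lower specificity, and an excess at rich presences means higher sensitivity.

Score everything first. Then increase the minimum one species at a time towards five or ten, while both classes remain adequately represented. Report counts, prevalence and model order at each step, remembering that higher prevalence flatters precision, F2 and Sørensen.

Absences stay uncertain, so judge models within each cutoff mainly on sensitivity, F2 and Sørensen. Check overprediction against modern fit, fossil TSS and AUC, and a presence-everywhere baseline.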